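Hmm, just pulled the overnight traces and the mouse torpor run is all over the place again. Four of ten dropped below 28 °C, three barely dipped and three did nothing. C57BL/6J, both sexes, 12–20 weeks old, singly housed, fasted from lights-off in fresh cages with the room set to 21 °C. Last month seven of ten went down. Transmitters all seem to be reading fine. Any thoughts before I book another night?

My best bet is that you're near the threshold for torpor, where sex and body mass decide who goes down. Four of ten versus seven of ten is well within chance, so nothing need have changed. Before booking, plot minimum temperature against pre-fast weight, marked by sex, for both runs. If the heavier males are the holdouts, use a narrower weight range and analyse the sexes separately, since light females enter most readily.

Next I'd suspect cage temperature, which can sit a couple of degrees above the room setting. See whether failures cluster by rack position, and put a logger in a spare cage. Disturbance is the other candidate, as fresh cages keep mice active and morning staff arrive just when bouts tend to be deepest.

For the next run, I'd use a measured 18–19 °C, if your protocol allows. Acclimate them for several days, with the last cage change two or three days ahead, then remove food and any crumbs at lights-off. Keep nesting material equal, leave water available and keep everyone out until late morning. Record for the full approved fast, typically 24 hours, and give reused mice at least a week to regain weight.

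If it's still patchy, restricting food to about 70% of normal intake for a week or so usually gives more repeatable bouts, with daily weighing and an approved weight-loss limit.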